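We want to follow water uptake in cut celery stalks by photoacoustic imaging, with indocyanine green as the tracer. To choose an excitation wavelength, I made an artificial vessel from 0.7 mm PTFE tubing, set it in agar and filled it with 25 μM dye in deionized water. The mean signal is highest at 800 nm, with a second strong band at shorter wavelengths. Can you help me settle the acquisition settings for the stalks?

Your artificial vessel is made of PTFE, which takes up indocyanine green from water. The bound dye appears to aggregate, moving the peak roughly 20 nm redward and evening out the bands. Choosing 800 nm could therefore tune your experiment to a coating on plastic.

First, rescan beside identical tubes of water, copper sulfate and nickel sulfate, matching the salts' peak absorbances to the dye's. Take cuvette spectra too. View the tubes end-on: a hollow dye image beside solid salt images indicates adsorption, whereas hollow images throughout suggest bandwidth or reconstruction.

Next, average over each full tube, including the wall, and subtract background. Multiply each spectrum by copper's cuvette absorbance divided by copper's photoacoustic signal. If this recovers nickel's cuvette shape but not the dye's, try a different tube material. Accept it only when the dye fills the bore and matches its cuvette curve.

Finally, sweep wavelengths in dyed and undyed stalks before fixing your settings. Evidence for the shift covers few conditions and does not tell us how celery affects the dye.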